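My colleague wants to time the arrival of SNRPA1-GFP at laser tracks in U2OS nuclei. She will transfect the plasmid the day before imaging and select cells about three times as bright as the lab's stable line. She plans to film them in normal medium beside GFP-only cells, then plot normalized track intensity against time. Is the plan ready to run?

It is. SNRPA1-GFP recruitment gets missed in untreated stable U2OS lines, where an hour of DRB or spliceostatin A is needed to bring out a clear stripe. Her cells will express it transiently at about triple that level, within the roughly two- to fourfold range that gives a stripe without drugs. Inhibitors are therefore unnecessary for timing this fusion's arrival.

She should keep laser settings constant, image immediately, subtract background and divide the track's fold change by that of the nucleus. Run it as written and report the timing for transiently expressed SNRPA1-GFP.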